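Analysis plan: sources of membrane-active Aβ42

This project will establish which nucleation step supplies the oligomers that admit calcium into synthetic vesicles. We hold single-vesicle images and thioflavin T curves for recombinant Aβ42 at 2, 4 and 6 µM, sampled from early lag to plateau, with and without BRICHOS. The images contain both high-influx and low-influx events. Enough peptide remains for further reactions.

Influx events arise only from oligomers that have formed and stayed active. BRICHOS could therefore erase a primary population by neutralising it while merely thinning a secondary one. Suppression beyond what the fibril kinetics predict will prompt us to test it on preformed aggregates.

We will call a population mainly secondary if it rises with fibril mass, dominates with 2% seeds, and declines under a chemically unrelated secondary-nucleation inhibitor, compared at each reaction's own half-time. Early appearance, scarcity after seeding and persistence under that inhibitor will indicate mainly primary origin. Mixed outcomes will remain unassigned.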